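Dear student,

Antibody purification is meant to deliver a clean sample of a protein. Yet an antibody that recognises shape can capture a subset of a sugar-coated protein, making its sugar sites look fuller than they are overall. Possibly the molecules lacking sugars fold badly and escape capture.

Likewise, when red deer are skinned, one parasitic worm's nodules come away with the hide while another's mostly stay on the carcass, so hide surveys miss the second species. In both cases, the act of collecting decides which kinds get counted. Now to your project.

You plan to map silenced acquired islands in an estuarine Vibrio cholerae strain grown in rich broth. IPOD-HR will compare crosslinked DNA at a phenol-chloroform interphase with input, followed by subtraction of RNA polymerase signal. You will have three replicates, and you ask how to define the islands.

You too will keep one fraction, which favours whatever collects there. The interphase is your antibody or hide, and complexes that avoid it could be mistaken for bare DNA. Unlike the hide surveyor, though, you have a record of the whole, your input, so losses show up as troughs.

Those troughs matter. In V. cholerae, AT-rich acquired regions overlapping H-NS binding are often depleted, probably because they settle elsewhere. The enriched domains are GC-richer and weighted toward metabolism. Run your caller on both the original and the sign-flipped scores, with separate thresholds. Keep quiet negative domains on which replicates agree, provided that they are there before you subtract polymerase.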